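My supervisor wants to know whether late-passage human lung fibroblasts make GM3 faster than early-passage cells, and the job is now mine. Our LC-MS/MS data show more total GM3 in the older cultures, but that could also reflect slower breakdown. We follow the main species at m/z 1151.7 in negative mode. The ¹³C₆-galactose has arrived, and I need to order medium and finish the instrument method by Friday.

I nearly put low-glucose DMEM on the order as a compromise between feeding the cells and diluting the label. However, it reportedly shares the weak labeling of glucose-free medium, perhaps because fibroblasts short of glucose build less lipid. I will order the regular 25 mM formulation.

A day after plating, both cultures will get fresh medium with 2.5 mM tracer and no starvation. I will harvest at 8, 20 and 32 hours, extracting 40 µg of protein per sample with internal standards.

My method needs both 1157.7 and 1163.7, adding 6.02 for each labeled hexose. The heavier ion should hold roughly three quarters of the labeled GM3, because epimerization carries label into its glucose as well. I will sum the two, normalize to protein and check for a steady rise. That compares incorporation between passages without giving absolute flux.

The glucose advice has little evidence behind it. I can check it in spare wells at 0, 5 and 25 mM for 24 hours with equal tracer, reading both labeled amount and labeled fraction.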